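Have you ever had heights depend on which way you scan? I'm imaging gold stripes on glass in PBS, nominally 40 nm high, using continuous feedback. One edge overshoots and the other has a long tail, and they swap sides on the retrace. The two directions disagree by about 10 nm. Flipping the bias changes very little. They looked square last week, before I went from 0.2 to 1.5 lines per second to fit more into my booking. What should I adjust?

This is the classic sign of feedback lag, so adjust the scan speed first. You are crossing each edge 7.5 times faster than last week. The pipette responds late on the way up, overshoots as it catches up, then descends slowly on the far side. The tail is long because the current barely changes with distance once the pipette is far from the surface. Swapping sides on retrace fits this, and the weak bias dependence argues against surface charge.

Scan a few lines at 0.2 lines per second with everything else unchanged. If the edges are square again, you have your answer. Then, to recover some speed:

- Raise the integral gain gradually until the height signal starts to ring on flat glass, then back off by about a third.
- Check the current filter, or the lock-in time constant if you use modulation. Heavy filtering adds delay that more gain cannot fix.
- Try a slightly larger current drop, say 2% instead of 1%. This gives a stronger feedback signal, though with less clearance at the rising edges.
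- Increase the rate through 0.4, 0.6 and 0.8 lines per second, stopping before the trace and retrace plateau heights differ by more than 1 to 2 nm.

The easiest way to fit your booking is to take fewer lines, since stripes change little along their length. At 0.2 lines per second, 32 lines take under three minutes, about the same as 256 lines at 1.5. Narrowing the scan to one or two stripes also helps, because tip speed is what matters.

If the distortion persists at the old rate, check that the sample and holder are secure and fit a fresh pipette, since the fast scans may have clipped an edge. Hopping mode with a hop of 150 to 200 nm is a good fallback. Remeasure the heights from the fast scans, because averaging the two directions won't reliably remove the error.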